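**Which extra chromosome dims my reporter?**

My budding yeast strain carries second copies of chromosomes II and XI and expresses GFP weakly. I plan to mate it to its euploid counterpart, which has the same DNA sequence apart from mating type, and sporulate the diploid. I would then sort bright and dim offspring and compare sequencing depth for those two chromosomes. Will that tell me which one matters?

Yes. A single cross falls short when parents differ at many linked sites, which sorting selects as blocks. In those yeast reporter crosses, three meioses find considerably more loci than one, even with extra sorts, although labs' results vary enough to warrant a side-by-side check.

Your parents have the same sequence, and what segregates is the copy number of two separate chromosomes. Further recombination has no linked variants to pull apart. Sporulate once, sort both tails of size-corrected GFP, and look for the chromosome with higher coverage in the dim pool.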